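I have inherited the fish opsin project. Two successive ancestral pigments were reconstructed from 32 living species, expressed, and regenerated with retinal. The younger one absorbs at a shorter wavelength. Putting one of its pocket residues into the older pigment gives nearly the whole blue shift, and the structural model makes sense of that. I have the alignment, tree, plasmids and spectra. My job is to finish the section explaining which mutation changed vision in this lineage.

A quick write-up could credit a mutation that had not yet happened. The spectra tell me what the residue can do, but its date comes from just 32 sequences. If several descendants acquired it separately, and we missed their relatives that lack it, reconstruction could fold those gains into one early event. A strong tuning residue is a plausible thing to evolve repeatedly, and it would pass our assay either way.

So sampling comes first and gets most of my effort.

1. I will collect every usable homolog, including those in transcriptomes. I need close outgroups and depth within each lineage, especially its early branches.
2. I will rebuild the tree and both ancestors, then list their differences afresh. Testing the whole old list would not help if the list is wrong.
3. For each candidate, I will read the posterior probabilities at both nodes and count origins across the tree. Absence from early branches, with presence in separate nested clades, suggests convergence. I will also reconstruct from increasingly large subsamples to see whether the placement settles.
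4. I will inspect the codons. Where two or three nucleotide changes are needed, I will look for fish carrying intermediate residues. That distance is only a warning.
5. I will put the revised candidates into the revised older pigment, singly and in combination. If there are too many, I will start with those within about 10 Å of retinal and retained in most descendants. The strongest gets retested in another reconstruction.
6. I will name a likely historical cause only if both placement and effect hold. Recovering the same blue shift from new ancestors would not establish the timing.

Our original answer may survive. The evidence for this problem is too narrow to supply an error rate or a safe sequence count. For now, my draft will say, "This substitution is sufficient for the shift in the reconstructed background, and its timing depends on current sampling."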